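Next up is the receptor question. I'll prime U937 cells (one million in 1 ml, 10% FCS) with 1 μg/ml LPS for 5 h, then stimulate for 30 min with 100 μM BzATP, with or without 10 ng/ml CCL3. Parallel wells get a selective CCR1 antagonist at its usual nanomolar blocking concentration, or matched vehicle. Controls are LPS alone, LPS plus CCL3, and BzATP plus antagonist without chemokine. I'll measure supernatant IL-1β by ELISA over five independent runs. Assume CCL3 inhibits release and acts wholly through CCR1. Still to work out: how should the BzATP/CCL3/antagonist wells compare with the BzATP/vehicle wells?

The BzATP/CCL3/antagonist wells should release about as much IL-1β as the BzATP/vehicle wells, and clearly more than the wells given BzATP and CCL3 without antagonist.

BzATP activates P2X7, driving inflammasome assembly and release of mature IL-1β from the primed cells. If CCL3 restrains this wholly through CCR1, blocking that receptor removes the restraint and leaves the BzATP stimulus intact. CCL3 at 10 ng/ml is only about 1.3 nM, so the usual blocking concentration of antagonist, added beforehand, should give essentially full reversal. Incomplete receptor blockade would leave release slightly below the vehicle level.

Could leakage from damaged cells distort the comparison? It would take substantial killing that differed between these two sets of wells. Both get the same LPS priming and the same 30 min of BzATP, so any damage from those is shared. The only additions are a low dose of chemokine and a nanomolar selective antagonist, neither of which is likely to rupture cells over that time in 10% serum. The LPS plus CCL3 and BzATP plus antagonist controls would also expose an unexpected rise caused by either agent. Leakage is therefore no reason to change the prediction.

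Setting BzATP/vehicle to 100% within each of the five runs, I expect LPS alone and LPS plus CCL3 to stay low, BzATP/CCL3 to fall below 100%, and both antagonist groups to sit near 100%.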